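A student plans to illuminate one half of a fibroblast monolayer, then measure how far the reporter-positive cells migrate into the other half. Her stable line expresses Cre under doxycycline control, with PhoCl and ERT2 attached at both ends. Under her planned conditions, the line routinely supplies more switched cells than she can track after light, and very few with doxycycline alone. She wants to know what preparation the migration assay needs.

**Question 1. When does this kind of construct call for a redesign?**

It needs one when PhoCl photoconverts and constitutive Cre switches the reporter, yet light adds no recombination above a low dark background. This failure is established in stable, doxycycline-inducible HEK293T cells. The remedy there is full-length Cre with a free N-terminus, followed by one PhoCl and two ERT2 domains, so that one cleavage removes both anchors.

**Question 2. Which detail decides the student's case?**

Light already gives her ample switched cells above the doxycycline-only control. A colour change in PhoCl would not have settled the matter, but reporter switching is recombination itself. Flanked constructs can work in other settings, and hers does. Rebuilding would repair nothing and might add leak, scattering marked cells through the unlit half, where she could mistake them for migrants.

**Question 3. How should she proceed?**

She should keep the line, with its usual induction and illumination. She should include a doxycycline-only dish to measure background, light half of each experimental monolayer, and track the marked cells as planned.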